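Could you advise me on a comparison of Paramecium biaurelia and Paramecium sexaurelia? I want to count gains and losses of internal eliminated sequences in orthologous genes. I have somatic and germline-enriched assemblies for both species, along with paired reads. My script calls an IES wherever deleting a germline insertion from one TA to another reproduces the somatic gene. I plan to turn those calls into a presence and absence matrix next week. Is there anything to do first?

Yes, revisit what your script discarded, because some absences may be false. Suppose one species gained a second IES three bases from an ancestral one. The two align as one insertion, and deleting it between the outer TAs takes away retained DNA. Your script rejects it, so a gain looks like a loss.

In each species, collect the rejected insertions. Add somatic positions where germline read alignments end in excess but you have no call, reassembling locally if necessary.

At each junction, look for two TAs separated by a short spacer, from one base up to the spacing your aligner reliably resolves. Search the germline segment for that same arrangement and divide it there. Both pieces must be TA-bounded and no shorter than that species' smallest confident IES. Counting one TA each, their lengths must total the net insertion, and deleting both must give the somatic gene exactly.

Enter two IESs when reads support the spacer and outer junctions, and score ambiguous sites as unknown. The accuracy of such splits is unmeasured, so amplify and sequence a few from independent DNA before building the matrix.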